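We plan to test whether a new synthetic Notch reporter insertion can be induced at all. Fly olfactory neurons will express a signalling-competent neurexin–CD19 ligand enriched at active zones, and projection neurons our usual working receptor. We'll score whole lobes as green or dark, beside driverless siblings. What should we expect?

Leakiness is the obvious worry, but your siblings will reveal that. You are also trusting a well-placed component, and an intermediate sign can overpromise when the conclusion needs something more. Gadolinium-treated Hydra, for example, make extra engulfing cups without detectably more filled vesicles.

Similarly, enriched neurexin ligands can label non-partners, probably at nonsynaptic contacts. Reports are inconsistent, so people mapping synapses should check their ligand against known non-partners.

That may well happen in your flies, but it cannot change your answer. You ask only whether the reporter responds, and induction in a bystander proves that just as well as induction in a partner. If the insertion works, expect greener lobes than in the siblings, perhaps across several glomeruli. Keep the neurexin ligand and score as planned.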